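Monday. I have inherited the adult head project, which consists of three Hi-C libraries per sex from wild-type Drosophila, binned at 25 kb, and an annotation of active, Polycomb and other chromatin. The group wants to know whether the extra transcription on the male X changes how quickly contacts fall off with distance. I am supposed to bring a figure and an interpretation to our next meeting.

Normally I would match coverage, fit both X curves and credit any difference to transcription, but the male X also lacks a pairing partner. My instinct says that missing inter-homolog reads could only steepen its curve, making any flattening safe to interpret. That assumes the fibre keeps its shape. Allowed to refold in simulation, it gives a flatter curve with no change of state, apparently through greater flexibility. Both explanations point the same way.

I will still downsample, balance per chromosome without the first two diagonals, and fit log median contact against log distance over 50–375 kb. I expect only about 0.1 between the male X and autosomes, so replicate scatter matters.

Then I need two polymer runs with identical state labels, one with tethered homologs and one with separated copies, each with its own dynamics. Their slope difference estimates what pairing contributes.

Finally, I will split real and simulated curves by state. Flattening that includes silent chromatin would fit lost pairing, while flattening confined to active chromatin would favour transcription. That check matters because the flexibility idea is inferred from a single model.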